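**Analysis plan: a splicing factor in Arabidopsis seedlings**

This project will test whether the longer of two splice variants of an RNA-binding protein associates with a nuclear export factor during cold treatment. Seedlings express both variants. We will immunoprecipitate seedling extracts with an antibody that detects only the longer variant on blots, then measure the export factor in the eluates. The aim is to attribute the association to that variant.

The deciding comparison will be with seedlings that lack the longer variant but retain the shorter. In human HeLa lysates, one blot-selective anti-PKM2 antibody captures the sister isoform and partner proteins even when its target is absent. An IgG control cannot reveal such capture, so we will check our plant antibody directly.

Equal amounts of cold-treated wild-type and mutant extract will each receive antibody or the same mass of IgG. All inputs and eluates will be probed for the export factor and selectively for each variant, including the shorter one when its input lane is blank. Variants that migrate together will get separate membranes. We will record any increase of the shorter variant in the mutant input, because it may inflate unwanted capture.

Export factor recovered above IgG from the mutant will be reported as unassigned, with association to the longer variant still possible, and will prompt us to try a second antibody validated in mutant pulldowns. We will make the attribution only when the factor is present in mutant extract but lost from its pulldown.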